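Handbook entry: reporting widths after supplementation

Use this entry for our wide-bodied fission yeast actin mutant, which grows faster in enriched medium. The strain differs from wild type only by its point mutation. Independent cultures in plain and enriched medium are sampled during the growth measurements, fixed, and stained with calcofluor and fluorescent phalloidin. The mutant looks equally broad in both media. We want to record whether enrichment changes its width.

A live actin reporter such as Lifeact-GFP can partly correct mutant shape and conceal a treatment's effect. These cells express no reporter, and phalloidin arrives after fixation, so the ordinary comparison is valid.

1. Measure width at the septum, which gives a consistent landmark.
2. Subtract enriched from plain mean width for each culture pair, because cultures are the independent replicates.
3. Report the average with a confidence interval, which shows how much change remains plausible.
4. If the interval is narrow and includes zero, record better growth without detectable narrowing under these conditions.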